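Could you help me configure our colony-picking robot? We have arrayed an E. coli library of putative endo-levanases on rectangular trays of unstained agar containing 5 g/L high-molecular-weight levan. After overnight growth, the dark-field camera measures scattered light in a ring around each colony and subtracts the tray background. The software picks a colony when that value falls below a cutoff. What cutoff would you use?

Your cutoff accepts only decreases in scattering, yet partial endo-digestion can make levan agar cloudier. The robot could therefore skip highly active clones. Have it pick rings that depart from the empty-vector range in either direction, and inspect radial profiles, since a clear centre and turbid rim could cancel when averaged.

Evidence across enzymes and levans is thin, so validate one tray first. Run melted plugs from both zone types on silica thin-layer chromatography. An oligosaccharide ladder, absent from distant and empty-vector agar, supports endo-cleavage.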